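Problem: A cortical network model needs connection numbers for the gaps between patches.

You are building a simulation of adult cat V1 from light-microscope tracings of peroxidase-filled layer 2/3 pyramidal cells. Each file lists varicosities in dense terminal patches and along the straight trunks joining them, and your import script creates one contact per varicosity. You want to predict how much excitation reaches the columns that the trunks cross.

Solution: Change the import rule before running the model. Only about half of trunk varicosities are synapses, and the remainder house mitochondria without vesicles. Your script therefore gives the crossed columns roughly 1.8 times as many contacts as it should.

Keep all patch varicosities, but retain each trunk varicosity with probability 0.55. Leave the weight per contact alone, since this adjustment concerns number only. The probability is not firmly established, so rerun with 0.4 and 0.7 to see whether your prediction survives.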